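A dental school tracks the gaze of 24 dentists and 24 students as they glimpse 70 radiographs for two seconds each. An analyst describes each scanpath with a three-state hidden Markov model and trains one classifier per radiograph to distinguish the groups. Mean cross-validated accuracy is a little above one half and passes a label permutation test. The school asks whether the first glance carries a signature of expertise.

**Question 1. What uncertainty has the analyst's test left out?**

It omits the randomness of model fitting. With so few fixations, different initial values can lead to different parameters for the same scanpath. Overall accuracy may then shift by a few points, enough to create or erase significance even after averaging 70 radiographs. All the permutations used one set of fits, so even a convincing p-value is provisional.

**Question 2. How should the analysis be carried out?**

The essential change is to repeat everything under at least ten seeds chosen beforehand. For each seed, fit all models afresh with three states in a consistent order. Cross-validate each radiograph, deriving scaling, principal components and the classifier from training viewers alone, without scaling dentists and students separately. Use one component unless nested cross-validation supports more.

Then exchange group labels between whole viewers about 2,000 times, repeating the cross-validation each time. Confirm that shuffled accuracy averages close to 50%. A substantially higher value suggests leakage, which becomes worse with many features.

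Record the mean accuracy, median accuracy, empirical chance level and p-value for every seed. Give the median its own permutation distribution, since skew can lift its chance level. Compare the groups' fixation counts and durations alongside.

**Question 3. Suppose some seeds are significant and others are not. What should the school be told?**

The school should see all the runs and hear that the classification result is fragile. Presenting the best seed would exaggerate it, and taking the best seed for each radiograph could make noise look like a sizeable effect. Multiple restarts per fit might help, but that must itself be checked across seeds. Even complete agreement would not amount to replication.

Nor should the school conclude that expertise leaves gaze unchanged, because ordinary fixation measures may still differ. Evidence about how large seed variation gets is limited, so the spread in these runs is the best guide for radiographs.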